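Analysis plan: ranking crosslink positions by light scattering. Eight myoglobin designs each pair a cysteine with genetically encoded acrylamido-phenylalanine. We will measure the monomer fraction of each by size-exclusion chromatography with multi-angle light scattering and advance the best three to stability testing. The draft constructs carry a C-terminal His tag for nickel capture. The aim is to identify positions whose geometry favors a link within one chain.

Only tag-free preparations will enter the ranking. With this electrophile, His tagging and nickel purification can generate dimers and oligomers at good positions, and light scattering cannot reveal their origin. We will therefore delete the tag from each gene, purify by cation exchange at pH 6.0, and check for truncated chains. Samples will stand overnight near pH 8.5 to encourage closure before measurement. No position will be rejected on tagged material. Because the evidence is qualitative and limited to myoglobin, we will prepare one design both ways as a check.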